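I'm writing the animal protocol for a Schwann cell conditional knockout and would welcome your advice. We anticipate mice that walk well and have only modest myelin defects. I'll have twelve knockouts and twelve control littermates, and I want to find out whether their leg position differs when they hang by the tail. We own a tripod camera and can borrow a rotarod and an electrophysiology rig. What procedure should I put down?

Ask for six uninterrupted minutes of filmed suspension per mouse, with distress as a stopping rule. The customary 30-second clasping check may finish before anything happens. Late closure is known in L-MPZ heterozygotes, which have mild neuropathy and tend to look spread at 1–2 minutes but narrower than wild types at 4–5. That timing comes from ten-week-old C57BL/6J animals, so treat it as a starting point for your knockout.

Specify the angle between the hindlimbs in both windows, with 4–5 minutes as the main outcome. Commit to landmarks, frame selection and blinded scoring now. Analyze genotypes as groups in each window, since no threshold for diagnosing individuals is established.

Include clasping and angle from the opening half minute. These will tell you whether longer filming, whose advantage is still unproven, is worthwhile in your line. If nothing differs at any time, the test is negative, but neuropathy remains possible.

Borrow both instruments to follow up late narrowing. Slow motor conduction and poor rotarod performance (20 rpm, three trials of five minutes) would support motor impairment without eliminating passive hanging. Put all three procedures in the application.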